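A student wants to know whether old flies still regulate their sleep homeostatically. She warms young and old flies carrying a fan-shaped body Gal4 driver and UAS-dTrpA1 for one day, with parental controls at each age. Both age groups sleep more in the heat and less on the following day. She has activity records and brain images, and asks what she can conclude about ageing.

Sleep during and after activation can depend on different cells within one driver.

**Why is homeostasis uncertain here?** Brain neurons might induce sleep while ventral nerve cord neurons cause the drop. Parental controls cannot locate either effect.

**What should she do?** She should repeat both ages with and without tsh-Gal80, confirm that only cord labelling disappears, and test whether Gal80 changes each phase, corrected for baseline and controls.

**What if comparable induction remains but the drop vanishes?** The drop requires tsh-expressing cells and should not be called homeostatic rebound.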